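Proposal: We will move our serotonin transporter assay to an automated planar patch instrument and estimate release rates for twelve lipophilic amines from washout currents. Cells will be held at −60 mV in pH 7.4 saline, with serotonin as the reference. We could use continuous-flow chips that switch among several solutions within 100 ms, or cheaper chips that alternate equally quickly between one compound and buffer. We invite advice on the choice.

Review: These ligands are permeant, and the chips flush only the cell's exterior. Material retained inside can feed the surface long after a rinse. Here, returning amine could reactivate transporters, so the screen would label well-retained compounds as slowly released. Manual recordings give mixed results across labs, and the effect should be checked on this instrument.

Choose the multi-solution chips. Use external pH 5.5 from the first run to limit entry of neutral base, confirming that serotonin's Km stays near 1 µM. Acid alone may leave spurious tails, so follow each substrate, at five to ten times Km, directly with 100 µM cocaine at pH 5.5, alongside a buffer wash. Blocking rebinding can eliminate a compound's entire apparent difference from serotonin. Count it as slow only if it still lags serotonin when both are chased with cocaine.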